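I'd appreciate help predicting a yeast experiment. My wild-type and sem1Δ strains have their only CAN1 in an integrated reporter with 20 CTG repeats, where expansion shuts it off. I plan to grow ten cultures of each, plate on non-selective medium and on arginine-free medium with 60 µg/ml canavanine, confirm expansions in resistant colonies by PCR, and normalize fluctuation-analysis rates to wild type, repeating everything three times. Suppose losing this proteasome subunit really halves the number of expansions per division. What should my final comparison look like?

Let's ask what earns a colony a place in our count. A cell must lose Can1 function, stop importing canavanine, and grow. So our readout combines how often expansions arise with how well their carriers survive selection.

That makes us wonder about sem1Δ, because canavanine produces misfolded proteins and proteasome mutants clear those poorly. If expansion rates were really equal, could drug sensitivity mimic a halving? We would need to lose roughly half or more of the expansion-bearing mutant cells, beyond any loss in wild type. But that sensitivity depends on the drug getting inside, and the cells we select have shut off their only copy of the main canavanine transporter. Residual uptake might make colonies somewhat smaller, but it is unlikely to eliminate half of them. We should allow the slower-growing mutant time to form colonies. Plating a few hundred cells from a confirmed expansion isolate of each strain, with and without drug, would check recovery cheaply, and I expect it to be similar.

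What else gives resistance? Ordinary inactivating mutations in CAN1 do, and that background could dilute a real decrease. Our PCR separates those from expansions, provided we apply each strain's own confirmed fraction to its counts. The non-selective plates account for differences in final viable cell number, so slower growth will not itself look like fewer expansions per division. With no effect of Sem1, we would therefore expect a corrected ratio near one.

With the halving you propose, our final comparison should show wild type at 1 and sem1Δ at about 0.5, a twofold reduction in PCR-confirmed expansions per cell division. The three repeats will scatter around that value, and total canavanine resistance may fall by less if other CAN1 mutations contribute appreciably.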